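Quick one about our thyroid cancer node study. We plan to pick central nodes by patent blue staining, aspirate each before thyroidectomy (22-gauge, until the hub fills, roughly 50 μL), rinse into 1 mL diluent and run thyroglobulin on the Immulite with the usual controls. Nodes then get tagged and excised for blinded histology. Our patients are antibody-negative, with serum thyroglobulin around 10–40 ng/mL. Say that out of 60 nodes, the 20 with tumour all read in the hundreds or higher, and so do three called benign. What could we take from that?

Filling the hub means some blood will go into the washout, bringing circulating thyroglobulin with it, but the amount is tiny. Even if all 50 μL were serum at 40 ng/mL, rinsing it into 1 mL would give only about 2 ng/mL, and whole blood would give roughly half that. Readings in the hundreds of ng/mL are some fifty times higher at the least, so blood explains neither your tumour nodes nor the three discordant ones.

You could conclude that the washout picked up all 20 metastatic nodes. Assuming the other 37 read low, that is 100% sensitivity and 92.5% specificity against histology, with 20 of 23 positives confirmed. With 20 tumour nodes, the lower 95% confidence limit on sensitivity is about 83%, so it is a good result with some room for misses in a larger series.

The three benign nodes gave you real thyroglobulin from a local source. That could be a small deposit missed by routine sectioning, or normal thyroid material, since central nodes lie close to the gland and it is still in place when you aspirate. I would check their tags and needle paths, then ask for deeper sections with cytokeratin and thyroglobulin staining. Keep them as false positives in the primary analysis and report any tumour found on review separately. Overall, the result would support washout thyroglobulin as a sensitive and fairly specific test for these nodes.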